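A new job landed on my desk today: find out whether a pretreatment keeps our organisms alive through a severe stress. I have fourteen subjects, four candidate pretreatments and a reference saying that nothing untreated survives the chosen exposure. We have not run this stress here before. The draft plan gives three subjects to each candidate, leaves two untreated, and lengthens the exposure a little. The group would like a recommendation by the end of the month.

What would a survivor tell me? Under this plan it means something only if untreated subjects really cannot live, so I need the number behind that reference. With n tested and all dead, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n). For a single subject, that is 95%. If no number is given, the baseline stays unverified. Even with the longer exposure, half of mine might pull through, and all four candidates could seem to work.

I should therefore budget for controls that live. Each group needs roughly 16p(1 − p)/d² + 2/d subjects for 80% power at two-sided 5% significance, with p the mean survival rate and d the gap. For 50% against 90%, I would want about 26 apiece.

Having only fourteen, I will keep one candidate, randomize seven against seven, and warn everyone that only a huge effect will register. My verdict will come from Fisher's exact test on those groups. I will also fix an injury measure now for both, since healthy appearance can conceal damage.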